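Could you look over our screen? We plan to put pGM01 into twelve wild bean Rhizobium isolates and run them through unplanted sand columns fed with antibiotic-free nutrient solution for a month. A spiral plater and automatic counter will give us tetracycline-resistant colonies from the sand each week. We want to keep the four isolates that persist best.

A quick ranking could discard a persistent isolate whose cells have merely shed pGM01, as some wild Rhizobium do without selection. Grow each isolate for about 20 generations without antibiotic, plate nonselectively and patch about 100 colonies onto tetracycline. If an isolate's column counts fall, also patch colonies recovered nonselectively from a sterile column given that isolate alone. Trust the counter where retention is near 100%. Elsewhere, read its counts as minimums, and try identifying colonies from nonselective plates by strain-specific PCR before choosing your four.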